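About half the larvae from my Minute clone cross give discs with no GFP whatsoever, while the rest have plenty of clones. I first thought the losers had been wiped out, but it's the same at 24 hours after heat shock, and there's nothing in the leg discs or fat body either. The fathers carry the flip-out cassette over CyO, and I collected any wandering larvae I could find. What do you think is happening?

The blank larvae almost certainly inherited CyO instead of the cassette. Half the offspring will, and Curly can't be scored until adulthood. Having no GFP in any tissue, even at 24 hours, fits with their never having made clones.

To confirm it, sort live heat-shocked larvae under a fluorescence dissecting scope and let them eclose separately. The GFP-negative ones should be Curly and the positives straight-winged. If the negatives are instead all male, check whether hs-FLP is coming in on the father's X, which only daughters receive. In that case, bring it in through the mothers.

For now, collect twice as many larvae and dissect those with GFP in the fat body or other larval tissues. Don't select on GFP in the wing disc itself, because you would discard real cases of complete elimination. For the same reason, remove zeros from your existing data only where the other tissues were blank too.

The lasting fix is to rebalance over a CyO carrying Tubby or a fluorescent marker, ideally red so that it can't be confused with clones, and select against it. If the stock throws healthy straight-winged males, those should be homozygous for the cassette, and using them as fathers solves it straight away.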